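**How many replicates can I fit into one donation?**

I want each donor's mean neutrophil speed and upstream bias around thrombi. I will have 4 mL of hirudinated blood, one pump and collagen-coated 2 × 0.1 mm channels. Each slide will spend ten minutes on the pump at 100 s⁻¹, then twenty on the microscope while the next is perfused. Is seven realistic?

**Best answer**

Your timetable saves time by separating the process that creates a gradient from the observation of it. Gradients maintained by delivery and transport decay when those cease.

Here, moving blood supplies platelets and probably stretches thrombus attractants into trails. A slide taken off the pump gets neither service, so seven replicates would agree on misleadingly low speed and bias.

Stopping flow slows healthy neutrophils and erases their upstream preference, even beside formed thrombi. Put the pump at the microscope and keep labelled whole blood running at 20 µL/min through growth and imaging. Each replicate then takes thirty minutes and 0.6 mL plus dead volume. The blood should be used within three hours, so allow for changeovers and plan on four consecutive runs, each perfused to its last frame.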